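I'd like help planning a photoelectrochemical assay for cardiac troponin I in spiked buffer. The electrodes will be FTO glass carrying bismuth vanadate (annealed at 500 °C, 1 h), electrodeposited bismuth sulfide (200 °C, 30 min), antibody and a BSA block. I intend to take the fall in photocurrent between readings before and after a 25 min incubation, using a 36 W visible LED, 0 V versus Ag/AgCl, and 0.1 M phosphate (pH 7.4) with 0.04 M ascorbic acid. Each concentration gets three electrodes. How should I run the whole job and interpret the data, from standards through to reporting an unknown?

We are relying on bound troponin to hinder ascorbate's access to the illuminated surface, so let's ask what else could lower the second reading. Bismuth sulfide can photocorrode, but 0.04 M ascorbate is there to remove the holes responsible. Even 100 µA for a minute consumes only roughly 30 nmol, against 400 µmol in 10 mL. With brief illumination, drift should be small. It would need to rival the lowest standard's response to matter, and buffer-only electrodes will measure it along with any effect of soaking and rinsing.

We also need consistent electrolyte. That much ascorbic acid noticeably acidifies 0.1 M phosphate, and it oxidises in air, but making it fresh and adjusting to pH 7.4 after addition deals with both.

So we can run the assay as you intend. We prepare one batch of electrodes with a fixed exposed area, finish both heating steps before adding antibody and BSA, and rinse well. With the LED warmed up and its position fixed, we record several cycles of about ten seconds on and off at 0 V, taking the settled light-minus-dark current as I₀. We rinse, incubate a fixed volume for 25 minutes in a humid chamber, rinse again and read I identically. Each electrode sees one sample, with three each for blanks, unknowns and tenfold standards, initially from 1 pg/mL to 100 ng/mL in low-binding tubes. We plot (I₀ − I)/I₀, less the mean blank value, against log concentration and fit the linear region. The detection limit is the concentration corresponding to three blank standard deviations above the blank, confirmed with nearby spikes. An independent spike checks recovery, and an unrelated protein checks specificity. Finally, we convert each unknown response to log concentration, average, back-transform and correct for dilution, reporting troponin in buffer with an interval that includes calibration error. High samples are diluted and rerun, and those below the validated range are reported as below the quantification limit.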